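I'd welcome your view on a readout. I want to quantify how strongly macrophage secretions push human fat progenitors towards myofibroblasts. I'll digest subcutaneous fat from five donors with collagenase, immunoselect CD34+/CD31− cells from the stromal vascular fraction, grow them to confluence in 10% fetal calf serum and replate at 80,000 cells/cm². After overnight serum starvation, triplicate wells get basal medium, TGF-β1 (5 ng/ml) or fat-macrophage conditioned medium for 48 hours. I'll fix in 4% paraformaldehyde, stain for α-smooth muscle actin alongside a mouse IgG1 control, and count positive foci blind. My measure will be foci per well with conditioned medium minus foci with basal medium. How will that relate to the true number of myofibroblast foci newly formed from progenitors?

The main thing to consider is whether a stained focus could come from something other than a progenitor. Vascular smooth muscle cells and pericytes are present in digested fat and can express α-smooth muscle actin, and your IgG1 control would not distinguish them. However, they are largely CD34-negative, so your selection should deplete them. Those that remain are distributed across all treatments, and their existing foci cancel in the subtraction. To distort the difference substantially, this minority would have to form many additional foci specifically in conditioned medium within 48 hours. That is possible, but much less likely than a response from the abundant progenitors, particularly in an already dense culture with limited time for expansion.

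Expansion in serum on plastic can also activate some progenitors before treatment. This background is again shared with the basal wells, and would matter mainly if it left few cells able to respond. A clear increase with TGF-β1 would show that you have room to detect induction.

Finally, neighbouring foci can merge, making a strong response look smaller. That becomes important only when positive patches cover much of the well, which you will see while counting. If it happens, use positive area as well.

Your difference should therefore be a reasonable estimate of the additional progenitor-derived myofibroblast foci induced by conditioned medium, with no large inflation expected from smooth muscle carryover. It will fall short of all newly formed foci by however many arise spontaneously in basal medium, which is appropriate for your question. Calculate it within each donor, and report it as induced foci, since each focus can contain several cells.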